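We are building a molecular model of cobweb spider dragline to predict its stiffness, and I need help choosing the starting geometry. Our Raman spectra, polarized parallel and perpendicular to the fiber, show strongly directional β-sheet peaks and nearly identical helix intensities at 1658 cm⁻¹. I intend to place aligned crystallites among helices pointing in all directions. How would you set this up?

Modelers usually take orientation from amide I, but aligned α- and 3₁-helices can cancel there, so you could be simulating disorder that your fiber lacks. First fit both spectra jointly on their original relative scale, and obtain P = (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹. Randomize the helices only if these are also convincingly near zero. Polarization at 1241 alone is inconclusive because sheets contribute. If 1266 and 1416 are clearly polarized, build oriented mixtures of both helices. Vary proportions and alignment across runs, since these spectra cannot fix them independently.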